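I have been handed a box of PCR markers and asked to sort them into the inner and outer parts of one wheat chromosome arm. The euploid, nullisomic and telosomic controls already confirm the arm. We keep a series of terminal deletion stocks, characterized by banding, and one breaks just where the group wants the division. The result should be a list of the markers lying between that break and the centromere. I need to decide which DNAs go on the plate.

I should run the boundary stock with at least two independent stocks that break farther out, one only just beyond it. A marker goes on my proximal list only if all of them carry it. Banding can miss a small distal piece rejoined to the broken end, so the boundary stock alone could mislead me, however often I extracted it. If it carries markers that longer arms lack, I will retest those and place them from the other stocks. I will also order the breakpoints by which marker sets nest, treating the catalogue fraction lengths as provisional.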